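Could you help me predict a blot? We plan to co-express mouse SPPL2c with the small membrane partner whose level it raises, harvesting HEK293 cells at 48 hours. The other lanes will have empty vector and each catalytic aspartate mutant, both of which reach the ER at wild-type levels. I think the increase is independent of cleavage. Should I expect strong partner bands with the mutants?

Mislocalization would be most people's concern, but you have covered that. What I notice is that each substitution is trusted to do just one thing. When two functions rely on the same part, altering it can cost you both. Cells with scarce, truncated DNMT1, a DNA-methylating enzyme, can keep a gene methylated yet let drugs wake it unusually easily, probably because the enzyme also recruits other repressors poorly.

SPPL2c's aspartates have a second job too, helping to bind and protect an uncleaved partner. Expect weak bands with both mutants even if you are right, a result that could talk you out of a correct hypothesis.

Add a PAL-motif mutant, which keeps both aspartates, and confirm that it cannot cleave a known substrate. Then compare co-immunoprecipitation across the constructs, correcting for partner recovered. If the PAL mutant keeps both binding and a strong band while the aspartate mutants lose them, favour protection by binding.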